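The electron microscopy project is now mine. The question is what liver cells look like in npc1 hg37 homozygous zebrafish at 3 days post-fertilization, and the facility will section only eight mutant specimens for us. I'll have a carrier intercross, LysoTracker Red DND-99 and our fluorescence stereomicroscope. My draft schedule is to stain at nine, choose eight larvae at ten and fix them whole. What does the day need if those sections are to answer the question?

Above all, the eight need to be mutants. A sibling embedded by mistake could have me reporting that some mutant livers look normal.

That makes ten o'clock the wrong time to choose. Just out of the dye, homozygotes have only a slight edge in brightness, and I'd be doing a lot of guessing. Two hours in clean water leaves their olfactory placodes strongly stained while those of siblings go dim. Nearly everything I pick then will be mutant, compared with about two of eight picked blind. I don't know what fraction of mutants I'll leave behind, but I only need eight.

So I'll raise the clutch at 28.5°C, rinse twice, and start the stain at nine, at 1:1000 in egg water under foil. At ten I'll rinse three times and leave the dish in dye-free egg water while I label vials. For viewing I'll need 0.16 mg/ml tricaine and 3% methylcellulose.

I'm moving the microscope booking to just after noon, when I'll choose eight larvae with strongly red placodes for fixation.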